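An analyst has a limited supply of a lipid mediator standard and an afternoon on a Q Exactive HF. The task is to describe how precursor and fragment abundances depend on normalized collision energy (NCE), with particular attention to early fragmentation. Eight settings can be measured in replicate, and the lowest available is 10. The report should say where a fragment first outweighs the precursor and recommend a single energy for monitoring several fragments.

Question 1. Where should the eight settings go, and why?

Answer. Most belong from about 18 upward. Crowding them near 10 seems natural, but mediator spectra on this instrument often form a plateau below 18, where extra settings reveal nothing new. That boundary is not universal, so the analyst first compares replicates at 10, 18 and 20. Agreement between 10 and 18 makes intermediate points unnecessary, whereas disagreement calls for them. If 20 also agrees, the edge lies higher. With an edge near 18, a good series is 10, 18, 20, 22, 24, 27, 32 and 40.

Question 2. How are the scans turned into reliable curves?

Answer. Ions are extracted within 5 ppm and normalized to their scan's summed intensity. Points below the edge are preferably excluded, because smooth models can handle the flat region poorly. Each ion is then fitted with

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

where E is NCE and s, δ, μ and σ govern height, shift, position and width. Both σ and E+δ must exceed zero. Bounded Levenberg-Marquardt least squares is started from a grid of guesses, and the lowest Akaike information criterion decides among the fits. At least five distinct energies are required, with all plateau settings counting as one. Finally, residuals are plotted against energy to expose trends at either extreme. For densely sampled Orbitrap curves, they should generally be smaller than 0.1.

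Question 3. What can the report claim?

Answer. It can give predictions above the edge only. Within that region, the recommended energy is the one that maximizes the product of the fitted fragment curves. A fragment that already outweighs the precursor on the plateau has an unresolved crossover, which extrapolation cannot recover. The edge needs rechecking for other masses, charges and instruments, and it says nothing about QTOF or triple quadrupole voltages.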